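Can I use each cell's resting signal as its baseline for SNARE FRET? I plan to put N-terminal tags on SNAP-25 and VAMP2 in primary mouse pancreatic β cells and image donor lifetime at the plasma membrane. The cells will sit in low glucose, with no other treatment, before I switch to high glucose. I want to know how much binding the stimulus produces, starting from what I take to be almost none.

Yes, you can. A nonsecreting sample makes a poor zero when it still contains bound SNAREs. That happens in dissociated cortical neurons, where boutons silenced by cleaving one SNARE stay about 12–16% bound for N-terminal tags on the other two.

You are imaging SNAP-25/VAMP2 in resting, toxin-free β cells, and that pair shows essentially no binding there. Your baseline therefore hides no appreciable signal. Fit the membrane bound fraction in low glucose, subtract it from the same region's value in high glucose, and report the difference as glucose-evoked binding.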